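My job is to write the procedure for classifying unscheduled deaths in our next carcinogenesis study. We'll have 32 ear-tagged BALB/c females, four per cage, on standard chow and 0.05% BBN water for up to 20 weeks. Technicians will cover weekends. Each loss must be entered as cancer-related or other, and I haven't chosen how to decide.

Any category called "other" will absorb whatever we fail to look for. If I define cancer by an agent's best-known target, and this host responds somewhere else, real cases will land there unnoticed. With BBN, the tempting test is a bladder section, which would undercount our cancer deaths.

For reasons nobody has established, these females mostly get carcinoma of the renal pelvis or ureter: nearly 90% of evaluable mice by weeks 17–20, versus under about 20% in the bladder. I should expect early losses, with invasive upper tract cancer as the working diagnosis.

I'll require prompt fixation of both kidneys, both entire ureters and the bladder, weekends included, with sections even from normal-looking tissue. The form will record weight, water intake and diet, which can change the site. Invasive upper tract tumor with normal drinking will support "probably cancer-related". Otherwise we investigate further, and carcasses we can't examine stay "undetermined".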